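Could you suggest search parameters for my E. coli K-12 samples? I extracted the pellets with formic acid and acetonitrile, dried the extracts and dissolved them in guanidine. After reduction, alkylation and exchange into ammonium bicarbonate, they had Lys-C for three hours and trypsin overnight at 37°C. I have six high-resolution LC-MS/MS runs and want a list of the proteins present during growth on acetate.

Use the ordinary tryptic search with two missed cleavages. A limit of five pays off when trypsin has had only minutes in hot guanidine, leaving long, partly cut peptides that a standard search never considers. You removed the guanidine and followed Lys-C with trypsin overnight, so cleavage should be close to complete, and a higher limit would mostly enlarge the search space.

Search the K-12 proteome plus common contaminants, with your cysteine modification fixed and methionine oxidation variable. Filter peptides and proteins at 1% false discovery rate, and report the resulting protein groups.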